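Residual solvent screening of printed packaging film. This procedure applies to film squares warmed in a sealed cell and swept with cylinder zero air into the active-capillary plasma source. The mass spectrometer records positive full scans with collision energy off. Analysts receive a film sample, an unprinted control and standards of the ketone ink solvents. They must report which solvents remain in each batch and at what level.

1. Record a blank from m/z 10. A dominant 29, probably N₂H⁺, warns of energetic proton transfer, even when NO⁺ is present.
2. Never pass film because MH⁺ is missing in dry air. This reagent can shatter small ketones, giving spectra like collision-induced dissociation with the collision energy off.
3. Bubble about three quarters of the inlet flow through pure water and wait at least eight minutes, because water-derived ions protonate gently.
4. Calibrate MH⁺ and its hydrate at constant humidity. Verify each solvent with its standard, since few compounds have been characterised this way.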